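Dear colleague,

To judge a simulation of the brain's navigation cells, researchers compare the shape of its activity with that of recordings. First they must select time points. Choosing the most active flatters recordings, probably because those moments mark reliable rhythmic peaks. Choosing at random flatters simulations that lack rhythms, and the ranking can flip.

Plant biologists face something similar when ranking wall-digesting enzymes by how well they soften leaves. Some need acid and others alkali, so a capable enzyme can seem dead in the common buffer. The mechanisms are unrelated, but each time an apparently even-handed choice helps pick the winner.

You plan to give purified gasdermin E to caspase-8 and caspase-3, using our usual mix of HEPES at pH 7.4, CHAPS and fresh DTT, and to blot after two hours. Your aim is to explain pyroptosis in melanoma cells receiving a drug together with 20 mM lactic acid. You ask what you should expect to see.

Your two caspases are the contestants, and our usual mix is the rule imposed on both. Expect a strong fragment with caspase-3 and a faint one with caspase-8. You might then decide that caspase-8 acts only by activating caspase-3, although your cells are probably more acidic than your tubes.

No analogy could tell you which way acidity pushes. As it happens, caspase-8 cuts this substrate markedly better at pH 6.5, at the same Asp270 site, and apparently bypasses caspase-3 in acidified cells. Nobody knows why, and the evidence is sparse, so see for yourself. Make a buffer with 25 mM each of MES and HEPES, and adjust portions to pH 7.4, 7.0 and 6.5 at 37 °C. Sample at 0, 30 and 120 minutes, with and without enzyme. At 6.5, include a caspase inhibitor and the D270A mutant, each of which should abolish the fragment. Then measure your treated cells' internal pH and compare the enzymes there.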